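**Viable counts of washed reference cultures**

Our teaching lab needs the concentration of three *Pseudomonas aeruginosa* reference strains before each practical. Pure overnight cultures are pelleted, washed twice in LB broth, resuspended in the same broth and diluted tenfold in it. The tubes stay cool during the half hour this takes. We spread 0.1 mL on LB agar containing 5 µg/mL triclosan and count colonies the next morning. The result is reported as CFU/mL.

Multiplying up the colony count is the natural first move, and it is correct here.

1. Confirm the liquids used. About 30 minutes in phosphate-buffered saline (PBS) can leave this species alive but forming far fewer colonies on LB-triclosan agar. These cultures meet only LB broth, so that problem does not arise.
2. Choose plates with well-separated colonies, because merged colonies lower the count.
3. Calculate CFU/mL as colonies × dilution factor ÷ 0.1 mL. Report it without adjustment, since triclosan alone at this dose does not measurably reduce recovery.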